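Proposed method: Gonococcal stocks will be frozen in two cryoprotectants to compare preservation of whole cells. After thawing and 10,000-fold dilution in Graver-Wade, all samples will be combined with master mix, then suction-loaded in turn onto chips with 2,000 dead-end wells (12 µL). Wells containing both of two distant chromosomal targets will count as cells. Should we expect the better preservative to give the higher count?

Comments: Cryoprotectant carryover should be negligible after so large a dilution. What stands out is the queue, in which samples wait in reagent before their contents are separated for counting. If a reagent attacks the unit being counted, the result reflects the wait as well as the original condition. Cells that survived freezing could fall apart on your bench and appear as free DNA. Both preservatives would probably look worse, and the one loaded later could lose unfairly.

PCR reagents can break gonococci open. Shortening the queue reduces that exposure without removing it, so have the cells reach their wells beforehand, where lysis keeps both targets together.

1. Thaw and dilute each stock when its chip is ready, aiming for roughly 250 cells in 2.5 µL of medium.
2. Draw in those 2.5 µL with no PCR reagents.
3. Follow with 8 µL of separately prepared mix containing 5 µL of 2x master mix.
4. Seal that chip with oil before starting the next, and compare the preservatives only on chips loaded this way.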